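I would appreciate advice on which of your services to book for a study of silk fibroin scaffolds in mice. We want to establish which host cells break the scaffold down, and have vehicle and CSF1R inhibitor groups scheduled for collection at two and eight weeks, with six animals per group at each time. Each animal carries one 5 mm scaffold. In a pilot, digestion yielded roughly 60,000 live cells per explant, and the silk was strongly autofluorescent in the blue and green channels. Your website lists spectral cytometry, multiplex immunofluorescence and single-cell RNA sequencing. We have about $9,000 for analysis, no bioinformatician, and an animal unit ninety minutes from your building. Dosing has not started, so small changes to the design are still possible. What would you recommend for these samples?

Book multiplex immunofluorescence for all 24 explants. It shows which cells sit against eroding silk and preserves multinucleated giant cells, likely culprits that digestion largely loses.

I'd use CD68, F4/80, Ly6G, alpha smooth muscle actin and cathepsin K with a nuclear stain, placing the key markers in red and far red channels. Send pilot material first, including an unstained section, so we can check spectral unmixing. The silk's autofluorescence can then help outline the scaffold.

Collect each scaffold with its surrounding tissue, fix in formalin for 24 hours and transfer to 70% ethanol, which makes the journey unimportant. Request H&E and blinded measurements of residual silk and adjacent cells at three levels. As a budget to confirm by quote, allow $1,500 for optimisation, $5,000 for processing and imaging, and $2,500 for image analysis.

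Start the inhibitor about a week before implantation, collect liver to confirm the drug worked, and include unimplanted scaffolds as a baseline. Check that your pilot showed measurable loss by eight weeks, and delay the later collection if it didn't, since silk can degrade slowly.

Judge depletion in the scaffold itself at both times. If silk loss is unchanged, report the macrophages' role as unresolved, since even a small remainder may be enough. Crediting other cells would need a functional follow-up, such as disabling the suspected protease in them.

Spectral cytometry is better for detailed immune subset counts, and 60,000 cells would support a modest panel, but it would need a second scaffold per mouse. Replicated single-cell sequencing would stretch your budget and require analysis support.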